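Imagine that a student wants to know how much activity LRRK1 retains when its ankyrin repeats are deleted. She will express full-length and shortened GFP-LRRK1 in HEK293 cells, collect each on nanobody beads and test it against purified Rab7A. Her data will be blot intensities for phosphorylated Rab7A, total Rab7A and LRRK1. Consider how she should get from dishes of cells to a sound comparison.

Lysing in 0.3% (w/v) CHAPS and keeping Triton X-100 out of the preparation is her most important step.

**Question 1. Why would an ordinary Triton pull-down fall short, even with strong LRRK1 bands?**

Band strength reports how much protein is present. Similar amounts of GFP-LRRK1 are recovered from HEK293 cells with 1% Triton, 0.3% CHAPS and 1% digitonin, but the Triton preparation has lower kinase activity. She would unknowingly be measuring the deletion against a weakened full-length reference. Either alternative gives activity nearer that of recombinant LRRK1, and CHAPS is the cheaper one.

**Question 2. How should she prepare and assay the beads?**

She adds phosphatase inhibitors to the CHAPS lysis buffer, because LRRK1 activity depends on its own phosphorylation state. She then incubates 1 mg of each lysate with 10 µL of packed anti-GFP nanobody beads for two hours.

Her wash solution is 25 mM HEPES pH 7.5 with 10 µM GTPγS and no Triton. The first two washes contain 500 mM NaCl and the third contains 150 mM NaCl. A fourth uses kinase buffer.

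The beads then spend 30 minutes at 30 °C with 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate. She stops the reactions with SDS sample buffer and blots for Rab7A phospho-Ser72, total Rab7A and LRRK1, using the GFP tag to detect both constructs.

**Question 3. How does she decide whether the deletion matters?**

She needs kinase-inactive LRRK1 to set background and recombinant LRRK1 as a benchmark. A full-length sample from cells treated with 160 nM PMA for 30 minutes before CHAPS lysis serves as a positive control, with a severalfold rise expected. Working in the linear range of the reaction and blots, she calculates (phospho-Rab7A / total Rab7A) / LRRK1 signal. If the shortened protein consistently scores below full length across CHAPS preparations, she concludes that the deletion reduces activity. If it scores as high or higher, she concludes that the repeats are not required in this assay.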